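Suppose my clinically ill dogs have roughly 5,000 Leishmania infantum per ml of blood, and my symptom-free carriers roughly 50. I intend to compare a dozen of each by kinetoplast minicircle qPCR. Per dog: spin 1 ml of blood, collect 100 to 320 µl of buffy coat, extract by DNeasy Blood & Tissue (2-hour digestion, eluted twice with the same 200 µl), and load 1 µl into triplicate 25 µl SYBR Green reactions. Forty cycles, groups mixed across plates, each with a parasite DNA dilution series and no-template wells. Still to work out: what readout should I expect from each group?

Each well receives 1/200 of the extract, so full recovery gives about 25 parasite equivalents for ill dogs and 0.25 for carriers. Both should amplify, because lysis releases roughly 10,000 minicircles per parasite.

Could extraction losses or blood inhibitors turn carriers negative? Even 10% recovery leaves roughly 250 minicircles per well, enough even if the primers match only a fraction. Inhibition would have to be severe, which is unlikely with column-purified DNA making up just 4% of the reaction.

I expect both groups to be positive across triplicates, with carriers crossing threshold about six to seven cycles later, reflecting their hundredfold lower load.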